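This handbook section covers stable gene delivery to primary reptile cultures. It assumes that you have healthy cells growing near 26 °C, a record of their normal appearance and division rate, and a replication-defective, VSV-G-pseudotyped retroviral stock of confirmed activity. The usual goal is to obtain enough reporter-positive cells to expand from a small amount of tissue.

Reporter counts reflect both how well the vector worked and how well the cells survived. Infecting in the usual cool incubator protects the cells but handicaps a mammalian vector. Follow these steps at biosafety level 2.

1. Pilot unfamiliar cells at 26, 30 and 37 °C with identical EGFP doses, because evidence across species is lacking. Include vector-free wells with and without polybrene to distinguish heat injury from toxicity.
2. Start at about 40% confluence so that cells have room to divide.
3. Add 2 mL of 1:1 filtered supernatant and complete medium per well of a six-well plate, with 4–8 µg/mL polybrene to aid attachment.
4. **Infect at 37 °C for 12–20 hours in humidified 5% CO₂.** This step matters most, because brief warmth markedly improves delivery. Use less time or 30 °C if the pilot showed harm.
5. Refeed and return to 26 °C, since overnight tolerance does not justify permanent warm culture.
6. Score on day three and on days five to seven, because these cells divide slowly.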